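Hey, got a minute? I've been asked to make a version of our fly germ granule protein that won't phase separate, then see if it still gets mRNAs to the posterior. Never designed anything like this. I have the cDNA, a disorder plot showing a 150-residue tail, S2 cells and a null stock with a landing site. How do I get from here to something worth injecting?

Sure. I'd make a small panel of tail variants, screen them in S2 cells, and inject the best two alongside wild type. First find out whether the tail drives condensation at all, since disorder alone doesn't tell you that, and some germ granule proteins assemble through folded domains.

Align the tail across Drosophila species and look at AlphaFold. Leave short conserved motifs and predicted helices alone in the substitution mutants, as they may bind partners. Then see which residues are enriched and order these, all with the same monomeric GFP:

- Wild type and a tail deletion tell you whether the tail matters.
- If it is rich in aromatics, count each type and change a third, two thirds and all of the commonest one to serine, spread evenly. Add other types only if foci persist. Rarer aromatics may have separate jobs even outside motifs, so removing them all could spoil mRNA localization for reasons unrelated to condensation.
- If it is rich in arginine, try arginine to lysine, which keeps the charge but can still affect RNA binding.
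- If it is mostly glutamine and asparagine, or has no clear bias, try three 50-residue deletions.

Image live cells about 48 hours after transfection, 50 to 100 per construct, and plot the presence of foci against cellular brightness. You want variants that stay diffuse at levels where wild type condenses. Check for full-length protein by western, and test RNA or known partner binding by immunoprecipitation. If the deletion still condenses, look at oligomerization and RNA-binding domains. If wild type never does, coexpress a partner such as Short Oskar, or screen directly in ovaries.

Inject the mildest diffuse variant and a stronger one into the same landing site, using the gene's own promoter and UTRs, which often control localization and translation. Allow two to three months including crosses.

In ovaries and early embryos from null mothers carrying each transgene, confirm expression and loss of granules, then do smFISH for nanos, pgc or gcl and count pole cells. Check that the mutant protein itself reaches the posterior, since failure to get there would also strand the mRNAs. If either variant localizes them without forming granules, that argues against a need for condensation even if the other fails.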